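Three days after a gene editor is carried into cultured cells by polyethylenimine, the edited fraction may already be at its peak. The edit is permanent, but the cells that acquired it probably also absorbed the most of this toxic carrier, and they lag while their neighbours divide.

The general point is that inheritance preserves a trait within a lineage without preserving that lineage's share of the population. Whenever a trait travels with a disadvantage, its frequency can fall.

Worked case

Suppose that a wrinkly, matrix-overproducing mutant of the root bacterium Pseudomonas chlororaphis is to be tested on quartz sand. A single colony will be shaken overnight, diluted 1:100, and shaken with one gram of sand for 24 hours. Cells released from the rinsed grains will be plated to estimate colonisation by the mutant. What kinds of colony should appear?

The trait under study is a drain on cells that must divide many times before being counted, and lineages free of a drain tend to overtake the others. Wrinkly cells stand where the edited cells stood, with matrix as their disadvantage. Their competitors, however, must first arise by mutation, so separate cultures may differ. If smooth variants spread, the total will overstate wrinkly colonisation.

Two days can be enough. A wspF mutant of P. fluorescens can yield 20–40% smooth colonies after one shaken overnight and a 24-hour bead assay, probably through suppressors, even though the harvest selects for attachment. For another species on sand, a mixture is plausible but its size is unknown. Found at least three cultures from separate wrinkly colonies, disperse aggregates, and plate both the inoculum and the sand harvest. Calculate smooth colonies over total colonies for each, and report wrinkly colonisation separately.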